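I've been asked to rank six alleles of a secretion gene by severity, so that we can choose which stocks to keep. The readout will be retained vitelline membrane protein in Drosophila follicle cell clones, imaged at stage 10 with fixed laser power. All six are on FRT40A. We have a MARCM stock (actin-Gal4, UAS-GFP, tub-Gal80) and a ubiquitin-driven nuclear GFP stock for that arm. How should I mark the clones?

Either way, I'll be inferring identity from a proxy, and a proxy that's exclusive at one place or age can admit extra cells at another. In fly embryos, the marker Eagle supposedly identifies four neural stem cells per half-segment, but the thorax has a fifth that gets mistaken for its neighbour.

With MARCM, my extras would be green cells secreting normally. They'd make severe alleles look mild, and if their share varied among crosses, I might discard the strongest.

This driver can light up non-mutant follicle cells from stage 6 onward, probably by swamping Gal80. That rests on slender evidence, but my readout rules out scoring earlier, so I'll use loss of ubiquitin-driven GFP. Damaged cells can lose GFP too, while looking healthy. I'll therefore part the ovarioles with needles and pipette only once they're fixed, using 1000 µl tips. Before ranking anything, I'll check for twin spots and search identically handled FLP-free ovaries for false clones.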